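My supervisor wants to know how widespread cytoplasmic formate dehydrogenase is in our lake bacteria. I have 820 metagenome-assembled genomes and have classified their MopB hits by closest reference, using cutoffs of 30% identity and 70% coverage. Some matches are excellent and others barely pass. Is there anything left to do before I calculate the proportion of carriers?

Most people would add noncatalytic references and inspect only the weak matches. That still lets complex I's NuoG through, because it shares the enzyme's architecture and its missing metal ligand scarcely lowers similarity.

Examine the excellent matches too. Translate complete genes with selenocysteine intact, align them all with characterized formate dehydrogenases and NuoG, and map the molybdenum or tungsten ligand from a solved structure. Count a genome only when a hit has cysteine or selenocysteine at that position, then divide by 820. Give a second proportion that includes fragmentary or ambiguous candidates.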